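A microbiologist would naturally assume that a weak *Borrelia* mutant which matches its parent in immunodeficient mice lacks only a defence against adaptive immunity. Yet a smaller inoculum can expose a large defect, probably because the usual dose lets both strains approach a maximum burden.

Likewise, prostate cancer cells given an androgen receptor blocker assemble stress granules, clumps of RNA and protein, more slowly when the receptor is knocked down. Harsh stress conceals the delay, probably by overriding the receptor's help. In both cases, generous conditions hide a real handicap.

**Worked case**

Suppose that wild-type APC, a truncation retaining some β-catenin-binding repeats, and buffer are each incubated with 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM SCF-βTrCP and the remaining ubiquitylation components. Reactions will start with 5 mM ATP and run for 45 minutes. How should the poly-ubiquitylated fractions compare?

These conditions are also generous, and when the unassisted process covers much of the available range, assistance barely registers. The abundant kinase complex corresponds to the large inoculum or harsh stress, and the finite substrate to the maximum burden. Expect substantial conversion with buffer, a modest gain with wild type, and a truncation that wrongly appears inactive.

To separate them, partially inhibit GSK3 in all three tubes, using about 5 µM CHIR-99021 at this ATP concentration, and stop at 30 minutes. This dose is no negative control, since the reaction continues, especially with APC. Expect roughly sixfold stimulation from wild type, and about half that from the truncation.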